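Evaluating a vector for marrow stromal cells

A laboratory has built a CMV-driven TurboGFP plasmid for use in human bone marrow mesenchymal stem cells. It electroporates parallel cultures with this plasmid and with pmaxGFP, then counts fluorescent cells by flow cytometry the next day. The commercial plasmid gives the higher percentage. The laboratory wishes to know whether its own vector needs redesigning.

Vectors must carry an identical reporter before they can be ranked. Merely replacing pmaxGFP's reporter with its nonaggregating relative TurboGFP reduces brightness, hiding weak expressers in autofluorescence and lowering apparent efficiency. Transfer the laboratory's insert, with its translation start context, into the commercial backbone. Transfect all three plasmids in equimolar amounts on several days, gating against a nonfluorescent plasmid. Consider redesign only if the laboratory's vector trails the matched construct within days. The reporter penalty is not well characterized, so estimate it by dividing the matched construct's score by that of pmaxGFP.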